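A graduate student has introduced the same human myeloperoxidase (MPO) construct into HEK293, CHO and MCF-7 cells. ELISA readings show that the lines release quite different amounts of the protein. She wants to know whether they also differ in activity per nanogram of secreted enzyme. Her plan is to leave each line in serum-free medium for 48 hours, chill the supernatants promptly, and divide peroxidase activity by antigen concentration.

**Question 1. Why might her ranking be wrong?**

Hydrogen peroxide from cells and light-exposed medium irreversibly inactivates secreted MPO, yet the ELISA still counts it. Each line loses a different fraction, with weak expressors probably losing most, so the order can even reverse. Leaving out serum or pyruvate probably adds to the damage. Chilling the harvest cannot undo what happened in the incubator.

**Question 2. How should she obtain and measure her samples?**

The essential change is to have catalase present while the cells secrete. She should use complete medium, shield it from light, and titrate catalase in every line, beginning near 0.5 µM. She then adopts one dose at which specific activity has leveled off in all three. Her controls are catalase-free cultures and untransfected cells given catalase.

She renews the supplemented medium every 24 hours, keeping the two harvests separate or pooling them identically. Each receives 50 nM catalase and 1 mM PMSF before centrifugation and storage at −80°C.

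For dilute samples, she mixes about 7 mL with an equal volume of pH 7.3 buffer containing catalase, binds it to 50 µL of SP-Sepharose, washes with 200 mM NaCl, elutes with 1 M NaCl and dialyzes.

Because catalase and serum disrupt the activity assay, she captures MPO on high-binding plates coated with 2 µg/mL polyclonal antibody, washes, and develops with TMB for 30–45 minutes. This reaction can destroy antigen, so the ELISA needs its own wells. One purified MPO calibrates both activity (about 4–250 ng/mL) and ELISA (about 0.5–30 ng/mL).

**Question 3. What can she conclude?**

Relative specific activity is 100 × active MPO / total MPO, and protected samples should approach 100%. Gaps that catalase closes reflect peroxide exposure. Only gaps remaining at saturating catalase suggest different enzymes. Rescue is known from just a few lines and the starting dose is no established optimum, so her own titration matters.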